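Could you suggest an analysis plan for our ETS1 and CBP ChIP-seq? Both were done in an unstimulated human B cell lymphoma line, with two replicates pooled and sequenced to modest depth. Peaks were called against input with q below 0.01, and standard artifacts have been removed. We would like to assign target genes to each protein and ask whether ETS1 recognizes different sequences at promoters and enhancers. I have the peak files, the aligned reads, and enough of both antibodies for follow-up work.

The decision that will most affect your answer is which peaks to believe. Both proteins occupy accessible chromatin, yet lists passing your threshold can have a quarter or more of their entries outside it. Such entries usually fail retesting and are rarely at promoters. Leaving them in would add spurious targets and dilute your enhancer motifs, possibly creating the very difference you are seeking.

First, find a DNase-seq map. If your line has none, use a closely related B cell line or primary B cells. ATAC-seq will probably also do.

Second, and most importantly, take the roughly 250 bp of greatest enrichment in each peak and require direct overlap with a DNase-sensitive region. Apply the identical rule to ETS1 and CBP, and archive what fails.

Third, measure chance overlap using 1,000 sets of random regions, matched in size and sampled from input read positions. The real overlap should be far higher.

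Fourth, split peaks into promoter sites, centered within about 500 bp of a transcription start, and distal sites. Note the loss in each. Expect mainly distal losses, and question the antibody or map if the total is very heavy.

Fifth, perform two independent ChIPs and assay three randomly selected groups of 10 to 15 regions by qPCR: accepted peaks, archived peaks, and accessible regions without peaks. The last group tests whether openness alone gives signal. Calculate enrichment as (target ChIP/input) divided by (mean ChIP/input of two negative regions). Values of at least 2 should be common only among accepted peaks.

Sixth, verify that archived peaks are markedly poorer in ETS motifs, active histone marks, and overlap with the other protein. If they look similar or frequently pass qPCR, revisit the map or the rule.

Seventh, assign genes from accepted peaks and discover motifs separately for promoters and distal sites.

The rule rests on little direct validation and will cost some true sites. Also, qPCR with the same antibodies cannot rule out cross-reaction. If you later stimulate the cells, obtain a map for that state.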